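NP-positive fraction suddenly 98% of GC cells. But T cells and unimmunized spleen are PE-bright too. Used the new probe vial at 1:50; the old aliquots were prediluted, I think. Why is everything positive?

You most likely used far too much probe. If the old aliquots were prediluted, 1:50 from the stock could be many times your usual concentration, enough to stick to everything. Bright T cells and unimmunized spleen mean the 98% is background.

Check the old concentration with whoever made the aliquots, then titrate the new vial in twofold steps from 1:100 to 1:12,800 on immunized and unimmunized spleen, alongside an old aliquot if any remains. Around 0.1 to 1 µg/ml is a reasonable range to expect. Choose the dilution that gives a distinct GC population while leaving T cells negative and naive B cells below about 1%.

If background persists, spin the probe at 10,000 g or more for five minutes to remove aggregates, stain in buffer with 2% serum, and add a wash. Include a tube with everything except the probe, because PE signal there points to compensation or another reagent. If that tube is clean and no dilution separates the populations, ask for a replacement lot.

This run's NP frequencies aren't usable, though total GC frequencies may be if PE spillover hasn't distorted the gates. Restain any unstained leftover cells today, and write the working dilution on the vial.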